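A hasty reader of a habitat model might decide that a plant avoids forest, grassland and farmland alike. Yet land cover scores merged from several maps also reflect how well those maps agree. Where they disagree, no class scores highly, and a plant recorded there can seem to shun nearly everything.

A ranking of protein interaction predictors can mislead too. Proteins bind themselves far more often than they bind a random partner, so a program that favours self-pairs earns high accuracy while discovering almost no new partners.

Each number has a second input, and cases that differ in that input appear to differ in the advertised property.

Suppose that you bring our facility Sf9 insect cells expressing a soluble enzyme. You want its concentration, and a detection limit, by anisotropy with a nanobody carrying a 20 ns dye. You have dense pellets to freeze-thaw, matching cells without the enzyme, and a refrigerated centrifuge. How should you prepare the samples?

Your score is anisotropy, and its advertised meaning is target binding. Its second input, corresponding to map agreement or easy self-pairs, is anything else that slows the probe. Lysate could therefore mimic enzyme and use up part of your range. Unlike self-pairs, this contribution cannot be fully dealt with during analysis, because subtraction restores no range.

In freeze-thaw lysate, suspect DNA and RNA first, since they stay dissolved through a hard spin. Digestion lowers background in human cell lysate, probably by reducing viscosity, but you will need to check it in Sf9.

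Lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Try a Benzonase-type nuclease for 90 minutes at 37 °C, then spin at 20,000 × g for 20 minutes. Compare an irrelevant, identically labelled nanobody in buffer, digested lysate and lysate incubated without nuclease. If nucleic acids contribute, digestion should move the reading towards buffer. Confirm that your enzyme survives, and set the limit from digested, target-free blanks.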